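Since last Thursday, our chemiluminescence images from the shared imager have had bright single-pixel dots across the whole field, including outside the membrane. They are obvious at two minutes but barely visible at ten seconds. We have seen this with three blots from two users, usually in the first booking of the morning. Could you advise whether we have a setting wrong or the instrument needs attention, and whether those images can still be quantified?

These sound like hot pixels from a camera that is not fully cold. Their signal builds with exposure time and sensor temperature, regardless of where the membrane is. Since the first booking is mostly affected, my best guess is that the imager or its computer has been switched off overnight since Thursday, and you are imaging before it has cooled.

To check, take a two-minute exposure with the drawer empty and illumination off first thing in the morning, then repeat after 30 minutes with identical binning, noting the sensor temperature if it is shown. If the dots fade, leave the system on or wait for it to reach its set point before adding substrate. On some models, cooling starts only when the software opens.

If the dots stay in the same positions with the camera cold, ask the person responsible for the imager whether an update disabled dark-frame or hot-pixel correction, and have the dark calibration redone. If the temperature never reaches its set point, check that the fan runs and the vents are clear, then request service and send both test images. A few dots that move between exposures are normal cosmic ray hits.

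Your existing images are probably quantifiable, provided the bands are unsaturated and well above background. Use the raw files, choosing the ten-second exposures where the signal is adequate. For longer ones, use local background subtraction and keep dots out of the background boxes. You can check their effect by applying Remove Outliers in ImageJ, with a radius of 1 to 2 pixels, to a copy of the whole image. If the band ratios barely change, the dots do not matter. If you use filtered values, process all images identically and report it.

Repeat any measurement where a faint band changes appreciably. Membranes kept in buffer at 4 °C can often be imaged again with fresh substrate, or reprobed if the signal has faded.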